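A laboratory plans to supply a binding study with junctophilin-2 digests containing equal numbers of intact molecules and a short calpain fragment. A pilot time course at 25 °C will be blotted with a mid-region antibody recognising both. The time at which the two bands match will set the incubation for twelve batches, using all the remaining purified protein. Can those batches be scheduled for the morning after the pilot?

The timetable rests on taking equal signals from unlike molecules to mean equal numbers. Where one responds more weakly, the signals balance only when it is in excess, and everything timed from that point inherits the error.

For junctophilin-2, the weaker responder with a mid-region antibody can be the short fragment. The cause is unknown, and the size of any bias must be measured. If it is present here, the bands will match too late, and all twelve batches will be overdigested with no protein left to replace them.

Production should wait for an independent measurement, because a common epitope does not make parent and fragment equally detectable. Run the pilot samples on a Coomassie gel as well, using dilutions in the linear range, and allow time to identify the fragment by mass spectrometry. Divide each stained band's intensity by its sequence-calculated mass, and find when these approximate molar amounts are equal. If the blot points to a different time, follow the stain. Book the twelve batches once a separate digest confirms that incubation.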